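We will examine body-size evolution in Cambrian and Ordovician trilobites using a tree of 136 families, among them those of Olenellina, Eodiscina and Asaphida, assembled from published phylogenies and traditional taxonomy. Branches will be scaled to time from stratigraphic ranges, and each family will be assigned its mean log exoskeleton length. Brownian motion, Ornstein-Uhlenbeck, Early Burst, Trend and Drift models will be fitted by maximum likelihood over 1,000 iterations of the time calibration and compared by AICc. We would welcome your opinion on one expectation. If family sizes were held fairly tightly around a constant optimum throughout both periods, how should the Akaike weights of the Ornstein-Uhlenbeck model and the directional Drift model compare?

I picture a trilobite lineage under this regime: whenever its adults become unusually large or small, selection pulls their descendants back. Differences between families stop growing with time, and late families centre on the same size as early ones. Ornstein-Uhlenbeck describes that, whereas Drift expects a moving mean and ever-growing variance.

Each animal also sheds exoskeletons as it grows, so a fossil may record a juvenile. That could imitate direction only if juvenile representation changed strongly and steadily through time. More probably it adds scatter among families, which tends to favour Ornstein-Uhlenbeck further.

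I also wonder about the tiny, uncertainly placed Eodiscina. As early small forms, they could suggest increasing size. However, they are a small share of 136 families, and under the stated supposition they cannot sit far from the common optimum. Strong attraction also erases ancestral signal, making their placement less important.

I therefore expect Ornstein-Uhlenbeck to take most of the Akaike weight, probably close to one, and Drift almost none, across nearly all calibrations. Fossil tips of different ages make direction estimable, but its estimate should be near zero, leaving Drift as Brownian motion penalised for an extra parameter.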